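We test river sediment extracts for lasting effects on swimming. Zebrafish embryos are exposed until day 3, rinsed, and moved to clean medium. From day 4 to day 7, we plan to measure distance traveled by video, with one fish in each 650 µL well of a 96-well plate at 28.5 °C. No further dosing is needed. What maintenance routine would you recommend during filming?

Most people would leave the wells open for oxygen and add water daily. However, salts then concentrate and are suddenly diluted, an untested but likely reason for the weaker activity reported in such plates.

Since dosing is finished, seal all groups instead. Larvae this young normally tolerate it, though you should pilot your exposed fish. Fill to the brim, dry the rims, and press on clear qPCR film. Adjust detection through the film and leave it on throughout. Discard data from wells that leak or contain bubbles, since bubbles can distort measured swimming, and plate extra fish accordingly.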